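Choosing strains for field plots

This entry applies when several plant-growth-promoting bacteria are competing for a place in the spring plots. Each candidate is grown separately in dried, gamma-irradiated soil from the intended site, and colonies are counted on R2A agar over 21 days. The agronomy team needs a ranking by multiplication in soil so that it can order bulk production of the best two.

Rank candidates only on counts shown to belong to them. Even 50 kGy may leave survivors, whose regrowth can make a poor strain look successful. How often this happens is not well established, so check every batch.

1. Rewet and incubate soil samples, plating at intervals. Keep plates at least a week, because rare or slow survivors escape a quick test.
2. If colonies appear, autoclave the soil in its final bottles within a few days of inoculation, then retest. Start with 20 minutes at 123°C for about 50 g of moist, irradiated soil per 500 mL bottle. Treat all bottles alike, because heating changes soil chemistry.
3. Run replicate uninoculated bottles with matching moisture, temperature and handling. Plate them at every sampling, including day 21, and record the detection limit. This step matters most, since survivors undetectable at first can dominate later.
4. Add washed cells to avoid carrying over nutrients. Measure day-zero recovery as the baseline, and sample through to the plateau.
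5. Confirm identity by parallel plating on R2A and a medium selective for the candidate, on which control soil must yield nothing. Alternatively, test representatives of every colony type by strain-specific PCR. Pink or red colonies suggest *Deinococcus*, but colour cannot settle identity.
6. Rank by net doublings, log2(fN/N0). Here N is the total count, f is the confirmed fraction and N0 is the day-zero inoculant count, with both counts per gram of dry soil.

With blank controls and confirmed colonies, R2A counts suffice and no further sterilization is needed. If survivors grew, repeat the ranking in retested soil before ordering, because competitors may suppress candidates and the formula cannot correct that. For completed runs, identify colonies from saved plates and incubate leftover soil uninoculated. Unchecked totals are only upper bounds and cannot justify an order.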